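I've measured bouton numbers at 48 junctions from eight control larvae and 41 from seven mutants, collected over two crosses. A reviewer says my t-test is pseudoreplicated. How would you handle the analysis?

The reviewer is right, because junctions from one larva aren't independent. I'd average the junctions within each larva and analyze those means, making n eight controls and seven mutants.

If both genotypes were collected in both rounds of crosses, fit a linear model to the larval means with genotype and cross as fixed factors. That accounts for batch differences, and two crosses are too few to estimate a random effect. Report the genotype difference with its 95% confidence interval and exact p value.

There are two reasonable alternatives:

- Welch's t-test on the larval means is simplest, and is fine if the crosses agree and the genotypes are evenly spread between them.
- A mixed model is better if junction numbers vary greatly between larvae, or you need to adjust for muscle or segment. In R with lmerTest, use lmer(boutons ~ genotype + cross + (1 | larva)), giving every larva a unique ID.

Choose the main analysis before comparing p values. Plot individual junctions as faint points with larval means on top, using a different symbol for each cross so readers can see whether the effect repeats. If each genotype came from just one cross, genotype and vial are confounded, and you'll need further independent crosses to separate them.

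Your p value will probably rise, though the effect size should change little. If the interval is too wide to support the claim, soften it or add a cross with the sample size fixed beforehand, and disclose the addition. More larvae will help more than extra junctions per larva.

For the response, you could write: "We agree and have reanalyzed the data with the larva as the experimental unit (control, 8 larvae and 48 junctions; mutant, 7 larvae and 41 junctions), including cross as a blocking factor." Apply the same correction to any other per-junction measurements in the paper, since the reviewer is likely to check.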